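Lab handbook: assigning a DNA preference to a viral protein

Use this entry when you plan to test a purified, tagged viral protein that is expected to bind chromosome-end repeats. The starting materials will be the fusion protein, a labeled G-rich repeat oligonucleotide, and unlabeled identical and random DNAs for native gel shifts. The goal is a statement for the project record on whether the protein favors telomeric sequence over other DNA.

The usual test adds 100-fold random competitor and calls the protein nonspecific if the shift vanishes, but a protein with a sequence preference can fail it. In vitro, human herpesvirus 6B U94 fused to maltose-binding protein does. By surface plasmon resonance, it shows no detectable binding to a scrambled strand and favors the C-rich strand roughly 100-fold over the G-rich. Conditions differ between the assays, and the disagreement is unexplained. Check other proteins as follows.

1. Prepare both strands, the duplex, and scrambled controls matched for length and composition. This matters most, because a single probe may be the weaker strand.
2. Vary repeat number at constant length to separate the two effects. U94 binds a short single repeat poorly, and bench experience suggests three repeats are enough for it.
3. Immobilize each biotinylated DNA at about 60 response units, so that surfaces are comparable. The sensor is workable, but it has not been shown to be better than a carefully titrated gel.
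4. In buffer with 0.1 M NaCl, inject a blank and twofold protein steps from 50 to 800 nM. Allow three minutes for association and ten for dissociation. Adjust the range to bracket each dissociation constant (Kd), so that the fit is constrained.
5. Fit plateaus to R = Rmax × P/(Kd + P), where R is response, Rmax its maximum and P protein concentration. The equation assumes equilibrium, so without plateaus, inject for longer or fit the kinetics.
6. Test the tag alone and any available binding-site mutant, to tie the signal to the protein.
7. If gel and sensor disagree, label each strand in turn and titrate identical and scrambled competitors from 1- to 100-fold at subsaturating protein, with and without 0.1 M NaCl. Much weaker scrambled competition indicates a preference, which is condition-dependent if it needs salt. Equal competition throughout suggests nonspecific binding in those conditions.

Record ratios of apparent Kd values, with lower bounds on Kd for undetectable binding. Until you have them, record only that the protein binds DNA.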